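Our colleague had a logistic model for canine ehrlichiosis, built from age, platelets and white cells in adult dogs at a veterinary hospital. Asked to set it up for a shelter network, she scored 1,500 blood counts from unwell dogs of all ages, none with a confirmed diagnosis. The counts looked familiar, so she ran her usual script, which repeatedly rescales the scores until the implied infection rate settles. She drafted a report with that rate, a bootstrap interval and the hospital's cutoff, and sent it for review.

The main revision is to replace the inferred infection rate with one measured by confirmatory testing.

The script performs expectation-maximisation, which assumes that infected dogs have the same predictor distributions in both places, and likewise uninfected dogs. Familiar-looking counts do not establish this. If other illnesses lower platelets slightly in shelters, the script can count that as ehrlichiosis and enlarge the error as it iterates. Every bootstrap resample shares the bias. Confusion-matrix inversion has the same weakness and can even return impossible rates. The raw mean score may land closer, but it favours the hospital's rate.

The work should proceed as follows.

1. Exclude ages absent from training. The model may rank puppies badly, and rescaling cannot change a ranking.
2. Apply the reference test to consecutive eligible dogs, including those with low scores. For prevalence π and a 95% margin d, you need 3.84π(1 − π)/d² dogs. At π = 0.5 and d = 0.10, that is 96.
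3. Until results arrive, mark the probabilities as uncalibrated and use their mean only as a rough guess. See whether decisions change across plausible rates, keeping the script as a sensitivity analysis.
4. Add ln[π/(1 − π)] − ln[t/(1 − t)] to each dog's log-odds, where t is the infected fraction in training.
5. Compare deviance and calibration plots before and after the change, ideally in separate confirmed dogs. An accurate rate sometimes still worsens the fit. If calibration remains poor, refit an intercept and slope on the original log-odds, or retrain.
6. Set the cutoff from shelter results, since the hospital's may give the wrong balance of missed infections and false alarms.
7. Measure the rate again as tick seasons change.

The evidence behind this advice comes from human dengue, so the size and direction of error in dogs are uncertain. Comparing the script's figure with the confirmed rate and its interval will show how it fares here.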